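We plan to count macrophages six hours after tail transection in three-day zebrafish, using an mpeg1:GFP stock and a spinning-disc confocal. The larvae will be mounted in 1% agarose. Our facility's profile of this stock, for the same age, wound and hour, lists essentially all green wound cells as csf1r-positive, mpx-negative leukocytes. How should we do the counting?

Whenever a single reporter names a cell type, I ask what else it lights up. Counts become inflated if another population shares the label in a setting where nobody has checked. That happens at tail wounds with mpeg1:mCherry (gl23), which marks some neutrophils along with the macrophages.

Your green cells, though, are already identified by two independent markers under exactly your conditions. They have the macrophage marker and lack the neutrophil one, leaving no appreciable second population to miscount.

Go ahead with an ordinary single-colour count. Take stacks through the whole tail, keep a consistent region from the end of the caudal vascular loop to the wound edge, and report green cells per larva as macrophages.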